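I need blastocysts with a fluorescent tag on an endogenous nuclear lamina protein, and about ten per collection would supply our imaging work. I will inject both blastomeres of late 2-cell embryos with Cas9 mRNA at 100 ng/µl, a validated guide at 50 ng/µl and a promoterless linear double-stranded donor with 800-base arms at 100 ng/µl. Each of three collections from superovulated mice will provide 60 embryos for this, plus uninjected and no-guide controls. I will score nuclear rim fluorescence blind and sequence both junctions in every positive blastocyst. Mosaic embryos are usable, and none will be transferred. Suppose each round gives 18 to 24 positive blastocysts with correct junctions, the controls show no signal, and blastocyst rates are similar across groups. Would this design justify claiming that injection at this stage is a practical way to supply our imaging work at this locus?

Eighteen to 24 positives from 60 embryos is a yield of 30 to 40%, and even my worst collection would give nearly twice the ten I need. Those counts already include losses from injection and culture, so the margin is real provided the embryos are properly tagged.

Could a glowing blastocyst lack the intended insertion? Linear donor DNA can integrate at random, and a promoterless copy could occasionally be expressed from another gene. That would seldom produce a nuclear rim, however, and my no-guide controls show no signal. Blind scoring against uninjected embryos guards against reading too much into autofluorescence. Junction PCR alone can mislead when free donor is abundant, but such an artefact cannot make a nucleus fluoresce. Correct localisation, dependence on the guide and two correct junctions together are convincing.

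The junctions don't exclude extra donor copies or an indel in the other allele, and some cells will be untagged. These would matter greatly if I were founding a mouse line. Here no embryo will be transferred, mosaics are usable, and I am counting the very thing I need, a blastocyst with a visibly labelled lamina. Toxicity from that much DNA in both blastomeres is also a reasonable concern, but similar blastocyst rates across groups argue against any serious harm over the period I care about.

I have no zygote injections for comparison, so I couldn't say that the late 2-cell stage is better, or that its long G2 phase explains the yield. My claim needs neither statement, and adding that comparison would use more mice without changing my decision. Three collections give only a rough estimate of variation, and an occasional poor day remains possible, but the usual yield would have to halve to leave me short.

On those results I would be confident in calling this a practical supply for our imaging at this locus, and I would go ahead with the design as it stands.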